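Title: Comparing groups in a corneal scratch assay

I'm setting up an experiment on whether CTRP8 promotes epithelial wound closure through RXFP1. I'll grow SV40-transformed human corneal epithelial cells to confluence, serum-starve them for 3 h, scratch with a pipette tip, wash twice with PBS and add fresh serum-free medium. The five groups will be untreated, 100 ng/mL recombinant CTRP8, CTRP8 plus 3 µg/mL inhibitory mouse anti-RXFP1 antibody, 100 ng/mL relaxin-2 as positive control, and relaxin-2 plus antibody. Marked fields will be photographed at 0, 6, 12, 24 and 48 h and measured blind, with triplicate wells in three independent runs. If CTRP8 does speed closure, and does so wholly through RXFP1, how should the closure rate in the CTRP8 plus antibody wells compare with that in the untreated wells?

The comparison depends on whether the antibody removes only the added stimulus or also affects baseline closure. Untreated cells close a scratch through migration and some proliferation, driven largely by matrix adhesion and their own growth factors, particularly EGF receptor ligands. Blocking RXFP1 should leave these intact.

The antibody could nevertheless slow closure if the cells depend on their own relaxin or CTRP8. For this to matter, secreted ligand would have to supply a sizeable share of baseline movement. Two washes and fresh serum-free medium remove what has accumulated, and newly secreted ligand is heavily diluted, so any contribution is probably small. Toxicity is also unlikely, since 3 µg/mL is a modest IgG dose and there is no serum to supply complement. Even a 1 mg/mL stock containing 0.1% azide would give only about 50 µM azide, which is unlikely to impair closure much. Antibody-only and isotype wells would confirm this, but their absence does not change the prediction.

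Incomplete blockade would push the result the other way. The antibody is at about 20 nM, against roughly 4 nM CTRP8 monomer and 17 nM relaxin-2. That is a plausible blocking dose, although the outcome depends on affinity and epitope. The relaxin-2 plus antibody wells will show whether the receptor is being inhibited, and adding antibody shortly before ligand will help.

The CTRP8 plus antibody wells should therefore close at about the same rate as the untreated wells, and more slowly than those given CTRP8 alone. Closure should continue, with only the added acceleration lost. Relaxin-2 plus antibody should likewise return to about baseline. Rates are best compared while the gaps remain open, probably over 6–24 hours, because the groups may converge by 48 hours. A small residual advantage would be compatible with incomplete blockade and would not by itself imply a second receptor.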